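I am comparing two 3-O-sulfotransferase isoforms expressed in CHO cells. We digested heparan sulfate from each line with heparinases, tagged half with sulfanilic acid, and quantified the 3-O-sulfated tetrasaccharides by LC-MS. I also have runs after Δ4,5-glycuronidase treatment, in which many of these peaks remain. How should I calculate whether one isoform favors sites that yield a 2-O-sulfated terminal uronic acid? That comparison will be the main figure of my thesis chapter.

Most people would divide the glycuronidase-resistant area by the total tetrasaccharide area. That could create a false preference, because many 3-O-sulfated tetrasaccharides resist without any terminal 2-O-sulfate. The enzyme favors a 6-O-sulfated neighbor, so differences at that position could masquerade as differences in 2-O-sulfation.

Build your numerator with Δ4,5 2-O-sulfatase instead. For each line, dilute 100 µL of tagged digest three- to fivefold with 5 mM sodium phosphate, pH 7.0, and give it 20 milliunits of sulfatase alone for 24 hours at room temperature. Run untreated and known 2-O-sulfated controls.

Identify parents whose loss at 265 nm matches growth of a differently retained peak 79.96 Da lighter, including peaks already present. Then examine the untagged half against references of both kinds. Terminal 2-O-sulfation lowers the wavelength of the maximum near 232 nm by roughly 2 nm.

For each biological replicate, divide the untreated area of species positive in both tests by the total 3-O-sulfated tetrasaccharide area. Show disagreements separately as tentative. Experience here comes mainly from heparin, so verify decisive peaks with standards or NMR.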